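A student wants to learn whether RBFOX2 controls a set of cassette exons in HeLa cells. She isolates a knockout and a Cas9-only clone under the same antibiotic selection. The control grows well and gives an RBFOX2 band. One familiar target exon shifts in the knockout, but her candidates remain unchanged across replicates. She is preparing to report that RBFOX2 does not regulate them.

Question 1. What has she assumed?

She assumes that her control contains normal amounts of RBFOX2. Selected clones can function with far less, although nobody knows how commonly.

Question 2. Why doesn't the familiar exon settle it?

It may respond to traces of protein, while her candidates require more than either clone supplies.

Question 3. What should she do?

She should quantify several controls against parental lysate dilutions on one blot, then retest splicing with parental cells and controls matching them. Until then, regulation at normal abundance remains possible.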